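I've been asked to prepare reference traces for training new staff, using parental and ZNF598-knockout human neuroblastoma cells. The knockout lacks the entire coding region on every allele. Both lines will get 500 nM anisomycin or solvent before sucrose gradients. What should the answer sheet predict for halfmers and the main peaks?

Residual ZNF598 would be the usual worry, but no coding sequence remains to make any.

What bothers me is equating a place on the trace with one process. Unrelated material can land in the same place and remain when the supposed source is removed. On nonreducing leaf blots, an apparent protein complex near 50 kDa can be background, probably on Rubisco, and such background would persist in a knockout of the target.

Here the supposed source is ribosome splitting, which can leave an extra 40S on an mRNA. Initiation complexes waiting in the leader might sediment identically, though nobody has established that explanation. If I wrote "halfmers vanish", trainees would reject a sound knockout.

The sheet will say that anisomycin produces halfmers in both lines. The difference to look for is that parental cells move polysomes into 60S and 80S, while the knockout keeps all three nearer their unstressed levels. The 80S part has to be learned, since splitting alone predicts free subunits. Trainees will divide each area by total ribosomal absorbance, subtract the solvent value, and compare all three changes between lines, leaving halfmers unscored.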